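When you write a rule with the typical positive in mind, its errors land on the real cases that least resemble it. Tightening the rule only costs you more of them.

Take the search for inherited DNA gains and losses on microarrays. The score rises with the number of probes covered, so a long, shallow artifact can beat a short, real variant. Raise the threshold and you lose many true variants for little gain in precision. It's better to call generously, then inspect and confirm.

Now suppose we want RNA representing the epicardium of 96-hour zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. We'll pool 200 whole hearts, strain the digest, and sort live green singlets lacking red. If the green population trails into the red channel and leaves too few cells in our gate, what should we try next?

You might keep the gate and dissect more hearts. But we'd still be rejecting candidates on a number alone. Our red limit is the score threshold, and our short variants are ventricular epicardial cells, some of which really are weakly red. You couldn't deduce that, and nobody knows why it happens. Dropping them depletes the ventricle and probably enriches the outflow tract, while general epicardial markers look fine.

So go to the confocal next. Image intact hearts of the same age, separate epicardium from muscle in individual optical sections, and count double positives by region. If they're epicardial, widen the gate. Then confirm that postnb, wt1a and aldh1a2 are enriched and sarcomeric transcripts depleted relative to sorted cardiomyocytes.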